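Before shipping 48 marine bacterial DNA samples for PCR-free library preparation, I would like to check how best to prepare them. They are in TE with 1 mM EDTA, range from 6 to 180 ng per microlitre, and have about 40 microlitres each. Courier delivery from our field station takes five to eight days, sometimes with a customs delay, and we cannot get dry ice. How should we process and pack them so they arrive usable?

Ship them as liquid at ambient temperature, in their current TE. Clean DNA is stable for weeks this way, and the EDTA protects it from nucleases.

- Tell the facility about the 1 mM EDTA, which can inhibit enzymatic fragmentation. They can adjust the protocol or bead-clean into 10 mM Tris on arrival. Mechanical shearing is unaffected.
- Quantify by Qubit and confirm their minimum input. You have about 240 ng to 7.2 micrograms per sample, while PCR-free requirements range from roughly 25 ng to 2 micrograms. Allow 20 to 30% for cleanup losses, and request a low-input kit or re-extract any that fall short.
- Use labelled, low-binding screw-cap tubes with O-rings. Box them inside a sealed bag with absorbent material, then pad and insulate. Gel packs won't last the journey.
- Dispatch early in the week with a manifest, any collection or export permits, and a declaration of purified, non-infectious DNA for research.

Some marine bacteria leave troublesome nucleases, so hold a few aliquots at 37 °C for two days and compare them with refrigerated controls on a gel. Repurify if they smear. If you expect weeks of severe heat, dry the samples in a commercial DNA stabiliser instead. Either way, keep the cultures or pellets, plus 10 microlitres of DNA wherever you can spare it.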